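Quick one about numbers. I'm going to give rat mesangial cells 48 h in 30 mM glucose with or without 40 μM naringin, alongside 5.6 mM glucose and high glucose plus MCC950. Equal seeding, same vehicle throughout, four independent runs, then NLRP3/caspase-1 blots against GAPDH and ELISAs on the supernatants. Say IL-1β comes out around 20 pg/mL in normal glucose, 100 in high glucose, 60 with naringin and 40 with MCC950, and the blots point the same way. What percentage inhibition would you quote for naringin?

High glucose raises IL-1β from 20 to 100 pg/mL, so the induced response is 80 pg/mL, of which naringin removes 40.

If that figure later proved misleading despite sound controls, the likeliest unseen step would be a loss of cells during the 48 hours. Equal seeding does not guarantee equal numbers at harvest, and neither vehicle nor MCC950 tests naringin's toxicity. Explaining the whole fall this way would require about 40% fewer cells, or an equivalent loss of secretory capacity. That is unlikely with 40 μM naringin, a glycoside generally well tolerated at this concentration. Cell loss alone would also not lower NLRP3 and caspase-1 relative to GAPDH, and membrane damage tends to release IL-1β. A modest difference in growth could shift the estimate somewhat, which the lysate protein yields would reveal, but is unlikely to explain the effect.

The figure to quote is 50% inhibition of the high-glucose-induced IL-1β increase, calculated as (100 − 60)/(100 − 20), against 75% for MCC950. Total IL-1β falls by 40%, so the baseline subtraction should be stated. The percentage is best calculated within each run and reported as the mean and spread of the four.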